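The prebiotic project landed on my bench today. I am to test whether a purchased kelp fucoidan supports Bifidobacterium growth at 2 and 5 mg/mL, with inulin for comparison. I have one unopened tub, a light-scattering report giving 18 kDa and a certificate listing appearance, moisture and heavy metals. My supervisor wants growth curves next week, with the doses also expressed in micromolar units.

Nothing in this paperwork measures fucose or sulfate. The 18 kDa does not reassure me, since powder without detectable fucoidan can still return a plausible size. If the tub holds mannitol or glucose, bacteria able to use them could grow, and I would wrongly credit fucoidan.

The powder therefore comes before the cultures. I will look for sulfate at 1210–1260 cm⁻¹ by infrared, giving little weight to the general carbohydrate bands. Then I will hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, dry, redissolve and filter it. Anion-exchange chromatography with pulsed amperometric detection, against fucose, glucose, mannitol and uronic acid standards, will give amounts per gram of powder. An unhydrolyzed portion will reveal free sugars that might feed my cultures. I will also request combustion analysis and estimate sulfates per sugar as 2.25 × (%S/%C).

If the results agree on a fucose-rich, sulfated material, I can inoculate and calculate molarities. If either component is absent, I will reorder and test the new lot.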